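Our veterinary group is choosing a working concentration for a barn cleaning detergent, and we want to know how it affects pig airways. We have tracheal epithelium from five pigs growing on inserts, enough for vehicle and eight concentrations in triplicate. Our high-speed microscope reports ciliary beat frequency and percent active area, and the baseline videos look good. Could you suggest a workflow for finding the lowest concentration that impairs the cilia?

Let tissue survival decide which videos enter the analysis. Strong detergent may destroy the epithelium, yet largely dead cultures can show substantial active area and a plausible frequency. Both numbers are calculated from the same brightness changes, so screening by area can admit dead cultures and make the detergent appear safer.

1. Assess the very inserts you film. Collect basolateral medium for lactate dehydrogenase (LDH), record, wash, measure transepithelial resistance and run resazurin. Fix representative inserts for histology.

2. Compute percent viability as 100 × (sample − blank)/(vehicle − blank), with vehicle inserts from the same pig and run.

3. Classify an insert as destroyed if low viability coincides with high LDH, barrier collapse or cell loss in sections. Begin with a 50% cutoff, compare it with pilot histology, then lock it. Never exclude on LDH or resistance alone. Surviving tissue can drop below 200 Ω·cm², and mild stress can raise resazurin signal, so interpret the assays together.

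4. Withhold destroyed inserts from both the area and frequency fits, even when the footage looks healthy. Give them their own plot symbol and list them by concentration as cytotoxic.

5. Keep low areas from surviving inserts, because these show the impairment you are seeking. Use their frequency only when area clears the noise floor and you confirm beating by eye. Otherwise, enter it as not quantifiable.

6. If the remaining concentrations cannot support a curve, state the highest without an effect and the lowest with one.

7. Plot each readout against viability and watch the videos behind any high-dose upturn. Repeat the fits using 30% and 70% cutoffs, then all inserts. Compare your effect concentration with those for resistance and LDH, since steady frequency can accompany injury.

This exclusion rule rests on limited evidence from surfactant-treated bronchial cultures, so use your pilot to verify it in pig trachea.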